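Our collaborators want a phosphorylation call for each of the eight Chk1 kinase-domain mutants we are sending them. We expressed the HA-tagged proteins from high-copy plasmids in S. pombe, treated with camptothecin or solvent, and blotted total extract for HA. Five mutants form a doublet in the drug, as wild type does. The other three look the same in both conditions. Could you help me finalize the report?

Report five positives and mark three as pending. An extract blot can miss a weakly phosphorylated mutant even beside a responding wild type, particularly at high copy number, where the shifted fraction is already low.

1. Repeat both treatments for those three, adding wild type, S345A and empty vector. Make cold extracts containing phosphatase and protease inhibitors.
2. Immunoprecipitate each from 10 mg of protein with mouse anti-HA and protein A beads, checking that Chk1 is depleted from the supernatant.
3. Wash three times, boil in sample buffer and divide each eluate between two 8% gels.
4. Probe one blot for fission yeast Chk1 phospho-S345 and the other with rabbit anti-HA. Keep both the enrichment and the phospho-antibody, since neither is established as sufficient alone.
5. Call any reproducible drug-induced phospho-band positive, however weak.

A blank lane earns "no detectable S345 phosphorylation" only with recovery comparable to wild type, a wild-type response and blank negative controls. Otherwise it stays unresolved. If a negative mutant survives UV normally, question the assay's sensitivity before sending the report.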